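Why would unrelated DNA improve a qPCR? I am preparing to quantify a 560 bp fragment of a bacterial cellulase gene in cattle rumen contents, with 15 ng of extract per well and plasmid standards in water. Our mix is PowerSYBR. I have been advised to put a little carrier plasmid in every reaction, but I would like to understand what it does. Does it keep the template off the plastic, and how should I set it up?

It might, but the mechanism is unsettled. Carrier may block adsorption to plastic or bind excess dye, and part of the gain could reflect altered fluorescence curves rather than better amplification.

The effect itself is clear. With long amplicons in PowerSYBR, wells low in total DNA amplify less efficiently than DNA-rich wells. Total DNA is what matters, rather than target copy number or whether the template is a plasmid. Your standards are DNA-poor and your rumen extracts are DNA-rich, so expect inflated rumen counts even with an acceptable standard-curve slope. Carrier raises the measured efficiency of the standards and barely changes that of rich extracts. This largely closes the gap and reduces the overestimate, although samples can still read about threefold high against a circular standard.

Use pUC19, provided your primers do not match it, and never exceed 0.1 ng/µL, because higher doses produce artifactual efficiencies above 100%. For your rumen plates, mix it into the entire master mix at 0.05 ng/µL final and dispense that to standards, samples and blanks alike.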